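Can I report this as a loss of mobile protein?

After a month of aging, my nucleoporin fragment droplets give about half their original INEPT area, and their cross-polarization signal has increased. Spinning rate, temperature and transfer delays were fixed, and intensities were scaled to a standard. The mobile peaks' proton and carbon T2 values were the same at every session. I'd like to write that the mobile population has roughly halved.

Yes, you can. Area becomes misleading when the liquid protein in aging droplets tumbles faster, lengthening T2 and potentially raising INEPT despite solid formation. Labs disagree on how general that is, so it needs checking in each sample, and your unchanged T2 values provide that check.

With fixed delays and constant relaxation times, the transfer factor exp(−tH/T2H − tC/T2C) cancels between sessions. Divide the final area by the initial area, attach your measurement uncertainty, and report that the mobile population detected by INEPT fell by about half.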